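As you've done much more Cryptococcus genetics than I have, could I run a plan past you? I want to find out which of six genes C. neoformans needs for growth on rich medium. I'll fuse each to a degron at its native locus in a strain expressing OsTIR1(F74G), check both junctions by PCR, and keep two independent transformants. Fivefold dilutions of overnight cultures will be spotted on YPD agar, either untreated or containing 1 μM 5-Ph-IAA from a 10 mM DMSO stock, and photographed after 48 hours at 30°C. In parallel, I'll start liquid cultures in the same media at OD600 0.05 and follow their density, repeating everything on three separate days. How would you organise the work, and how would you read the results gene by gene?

My first question is whether the treatment could slow growth by itself. Auxin toxicity is mainly a concern at the hundreds of micromolar used with ordinary IAA, whereas the F74G receptor lets you work at 1 μM. The DMSO is only 0.01%. Neither is likely to matter, and the untagged OsTIR1 parent will confirm that.

I'd also consider how well each fusion works. A tag can impair its protein, which would show as poor untreated growth. Conversely, a degron hidden inside an organelle, or a protein needed only in traces, could leave growth intact. That limits negative results without undermining positive ones.

I would build and verify the strains first, checking that no untagged copy remains. Each plate pair would carry the parent and both transformants, spotted from density-matched cultures. I'd start the liquid cultures from the same overnights, read them every two hours or so through exponential growth, and take a point at 24 hours. A few early doublings while protein is depleted would be unsurprising.

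The plan is sound, and I'd read each strain against its own untreated control. If both transformants stop growing with 5-Ph-IAA while the parent is unaffected, the gene is needed for growth on YPD at 30°C. Smaller colonies and slower doubling mean it contributes to growth and might be essential if fully depleted. Unchanged growth means no requirement was detected, and I'd check depletion by western blot before calling it dispensable. If the transformants disagree, I'd examine a third, and I'd treat isolated colonies in otherwise empty spots as probable escapers.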